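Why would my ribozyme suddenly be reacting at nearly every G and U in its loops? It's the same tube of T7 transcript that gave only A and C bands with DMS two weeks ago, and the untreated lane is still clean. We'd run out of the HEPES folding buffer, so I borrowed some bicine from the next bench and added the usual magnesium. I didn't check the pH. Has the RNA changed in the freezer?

The buffer is the likely cause, and your RNA is probably fine. Bicine is usually made up at pH 8 to 9, where a little of G N1 and U N3 is deprotonated and can be methylated by DMS. It also holds that pH well as DMS generates acid. Unpaired Gs and Us then give stops, which fits your loop pattern, and the clean untreated lane argues against freezer damage.

Measure the pH of the borrowed buffer at your working concentration and temperature. Then probe the same RNA side by side in bicine and fresh HEPES at pH 7.5, or whatever you used before, matching the magnesium, salt and DMS. Use at least 100 mM buffer if your folding conditions allow, and include untreated lanes for both. The G and U bands should fade in HEPES.

If they persist, try half and a quarter of the DMS dose, particularly if the full-length band has weakened. Only after that would I make new transcript.

Keep this gel, because bicine is used deliberately to probe all four bases, and those bands give you extra information about which residues are unpaired. Just avoid comparing intensities directly with the earlier experiment, and check that the stems remain protected, as both folding and ribozyme activity can change with pH.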